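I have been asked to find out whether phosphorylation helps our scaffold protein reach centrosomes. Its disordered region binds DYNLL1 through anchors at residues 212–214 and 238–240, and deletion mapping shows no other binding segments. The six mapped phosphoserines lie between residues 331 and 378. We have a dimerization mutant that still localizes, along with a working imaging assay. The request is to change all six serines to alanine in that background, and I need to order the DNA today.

DYNLL1 holds a strand of roughly eight residues, so an alanine can loosen its grip while leaving the three-residue anchor intact. That matters when a phosphosite falls within an anchor, about five residues before it, or just after it. Small losses at two motifs can add up, and a dimerization mutant may have no backup. With sites in those positions, I would leave them out of the main mutant and test them separately, singly and combined.

Where do mine fall? Allowing five residues upstream and two downstream gives footprints of 207–216 and 233–242. My nearest serine is 331, almost ninety residues beyond the second footprint. Nothing is borderline, and the mapping gives me no other partner to protect.

I will therefore order the six-alanine construct as requested. I will compare it with its dimerization-mutant parent at matched expression. If it reaches centrosomes normally, these sites are dispensable for that readout. If it fails, I will divide the six into smaller groups to find which ones matter.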